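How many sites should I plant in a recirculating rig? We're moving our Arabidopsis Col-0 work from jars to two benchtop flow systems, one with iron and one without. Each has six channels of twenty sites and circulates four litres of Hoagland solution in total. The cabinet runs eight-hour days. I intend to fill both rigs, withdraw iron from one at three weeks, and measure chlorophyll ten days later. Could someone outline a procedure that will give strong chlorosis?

Your 120 plants would all draw on the same four litres, which is about 33 ml each, however roomy the channels look. Iron-starved Col-0 yellows less when many plants share a solution, so a full rig works against you, even though it might seem a good way to exhaust trace iron.

1. Plant only 10 to 40 sites per four-litre loop, or enlarge the reservoir until each plant has 100–400 ml. This is the main change your plan needs.

2. Get replication from additional independent reservoirs. Six channels fed from one tank count as one container.

3. Raise the plants for three weeks in Hoagland solution with 25 µM Fe(III)-EDTA, at 23°C, with eight hours of light at 200 µmol/m²/s.

4. Drain and rinse the loops, then run the starvation loops for ten days on solution lacking only iron. Keep manganese and zinc at their normal concentrations, since their accumulation produces some of the chlorosis and cutting both reduces it. Keep sulphate sufficient too, as sulphur-starved Arabidopsis yellows less.

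5. Run the iron-supplied loops with an identical volume per plant and renewal timetable.

6. Punch five discs, 0.35 cm across, from the youngest leaves for each sample. Shake them in 1 ml of pure acetone in the dark until the pigment is extracted, and read the absorbance at 661.6 and 644.8 nm.

7. Calculate total chlorophyll in µg/ml as 7.05 × A661.6 + 18.09 × A644.8. Multiply by the 1 ml of extract and divide by the combined disc area, 0.481 cm², to get µg/cm².

Don't try to rescue a full rig by dosing the tank with manganese and zinc. Leaves of crowded plants hold less of both, but their greenness could instead come from shading, slower growth or pooled root secretions. Plant about twenty sites per loop and cap the rest.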